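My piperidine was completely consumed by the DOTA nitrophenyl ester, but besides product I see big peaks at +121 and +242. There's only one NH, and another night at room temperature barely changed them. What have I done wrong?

Probably nothing. Those masses fit your product carrying one and two extra nitrophenyl groups, presumably as esters on the DOTA arms. They linger at room temperature, but heat converts them to product.

Stir the reaction at 70 °C for 3 hours, before concentrating or acidifying, since the base should help cleavage. Try an aliquot first if your molecule may not tolerate warm base. Check by LC-MS that the adducts disappear and product grows, then purify. If they persist, keep heating with hourly checks, stopping if anything degrades.

If heat is unsuitable, try an aliquot in water and acetonitrile at pH 11 to 12 with NaOH or LiOH for 30 to 60 minutes, or carbonate at pH 9 to 10 for longer. Remove most of any DMF before treating the batch that way, and acidify before purification.

Avoid amine quenches, which would make amides, and check the reagent by LC-MS before reusing it, as multiply activated DOTA is a possible source.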